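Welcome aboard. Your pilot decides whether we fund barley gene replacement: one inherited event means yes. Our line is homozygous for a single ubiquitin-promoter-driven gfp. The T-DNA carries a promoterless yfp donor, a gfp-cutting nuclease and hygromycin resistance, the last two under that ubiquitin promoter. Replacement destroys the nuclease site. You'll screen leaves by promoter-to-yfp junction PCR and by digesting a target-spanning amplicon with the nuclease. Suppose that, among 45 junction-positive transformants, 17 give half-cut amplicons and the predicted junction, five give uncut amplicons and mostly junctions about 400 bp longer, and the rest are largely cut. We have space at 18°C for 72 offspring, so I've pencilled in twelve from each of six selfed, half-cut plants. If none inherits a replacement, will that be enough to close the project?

A negative result closes the project only if I have sampled the plants likely to transmit, so I need to know what half-cut means. It could be one replaced allele and one intact allele throughout the plant. But end joining also destroys the site, and a leaf mosaic for such mutations could give the same digest. The predicted junction doesn't resolve this, because a few recombinant cells could supply it, as could template switching during PCR, given the shared promoter. And with a constitutive nuclease, surviving sites suggest weak or late cutting. These 17 may therefore carry replacements that never reach the germline.

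What about the five uncut plants? Loss of essentially every site suggests early, efficient cutting, so their alleles are more likely to be inherited. The extra 400 bp tempts me to discard them, and it could reflect donor insertion or rearrangement. But it could also be a replacement with one imperfect junction. Size alone can't tell me, and the pencilled plan excludes them all.

Is twelve per parent useful? A selfed, uniform heterozygote passes the allele to three quarters of its offspring, so three seedlings miss it only once in 64 times, and four once in 256. Larger families help with small germline sectors, but my greater uncertainty is which parents carry an early event. Growth at 18°C shouldn't alter segregation, and the largely cut plants remain the weakest candidates.

So no, I'm confident that a blank from those six families would not justify closing, although I can't predict that the uncut plants will deliver. I would sow four offspring from each of the five uncut plants and three from each of the 17 half-cut plants, 71 in all. I would sequence across the whole target locus in positive offspring, including those with longer junctions, before counting one as the inherited replacement.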